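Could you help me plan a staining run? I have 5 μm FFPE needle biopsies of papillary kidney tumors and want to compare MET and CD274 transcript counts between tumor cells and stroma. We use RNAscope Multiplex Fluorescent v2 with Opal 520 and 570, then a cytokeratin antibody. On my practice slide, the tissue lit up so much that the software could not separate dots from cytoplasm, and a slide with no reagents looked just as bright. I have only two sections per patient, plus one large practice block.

Your dyes go on by tyramide deposition, so there is a point when amplification is complete but the slide carries no HRP reagent or fluorophore. Photobleach there, immediately after AMP3. The built trees come through well enough to give countable dots. Bleaching ahead of hybridization compromises staining, likely through RNA breakdown, and could turn cells with little CD274 falsely negative. Bleaching after development threatens the Opals.

Following AMP3 and its washes, rinse in PBS. Make up 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS just before use, and submerge the slides flat in a clear dish on a white lightbox for 30 minutes. Rinse thoroughly with sterile deionized water and then wash buffer. Develop both channels, and finish with cytokeratin, counterstain and mounting.

Experience with this timing is limited, so start on your practice block. Run PPIB and dapB on consecutive sections, bleached and unbleached, with matched imaging. Move to the biopsies once background drops, PPIB counts hold and dapB remains blank. If you lose dots, try a shorter incubation.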